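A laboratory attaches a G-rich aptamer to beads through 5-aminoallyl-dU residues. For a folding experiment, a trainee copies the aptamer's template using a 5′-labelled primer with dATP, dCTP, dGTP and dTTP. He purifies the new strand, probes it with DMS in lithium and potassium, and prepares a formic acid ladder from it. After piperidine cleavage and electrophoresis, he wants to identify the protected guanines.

**When must bands be counted at thymine positions?**

They must be counted when 5-aminoallyl-dU occupies those positions, because it cleaves in both reactions and overlooking it shifts the numbering.

**Does that affect this gel?**

It does not. The probed copy was made with dTTP, so it contains ordinary thymine, whatever the bead version contains.

**How should he proceed?**

He should read the ladder as A+G and the DMS lanes as G. After background subtraction and normalisation to lane totals, each guanine's protection is 1 − (potassium intensity / lithium intensity).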